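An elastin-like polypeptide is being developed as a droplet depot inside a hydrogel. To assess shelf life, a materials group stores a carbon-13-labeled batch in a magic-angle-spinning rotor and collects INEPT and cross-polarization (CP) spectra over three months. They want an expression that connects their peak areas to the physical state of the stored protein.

Each of N mobile molecules contributes magnetization. A fraction exp(−tH/T2H) survives transverse relaxation during the proton delays tH, and exp(−tC/T2C) survives the carbon delays tC. Therefore, approximately,

INEPT area ∝ N × exp(−tH/T2H − tC/T2C).

Faster tumbling lengthens both T2 values, which probably explains why aging droplets can give stronger, sharper INEPT peaks despite accumulating solid. CP can appear within hours and plateau while INEPT still rises, so fit separate curves. Findings vary between laboratories, so check this material by measuring both T2 values at each age and dividing out the exponential.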